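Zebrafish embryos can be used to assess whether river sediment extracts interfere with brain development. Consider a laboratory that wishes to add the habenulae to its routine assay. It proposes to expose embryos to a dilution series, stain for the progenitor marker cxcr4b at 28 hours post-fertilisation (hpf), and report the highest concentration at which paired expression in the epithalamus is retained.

An endpoint must be well developed in controls before its loss can be measured. At 28 hpf, recognisably habenular cxcr4b is lacking or restricted to a few cells on the left. The conspicuous paired patches, which probably belong to the pineal, occur even in smoothened mutants with defective Hedgehog signalling. Their persistence is established for a genetic defect, and their response to sediment extracts is unknown. Retention of the pair is therefore no basis for calling a concentration harmless.

Extend the assay to 36 hpf, a stage that reveals the habenular loss caused by the Hedgehog inhibitor cyclopamine. Embryos given cyclopamine from 16 hpf make a suitable positive control. After standard in situ hybridisation, classify the lateral habenular domains as full, diminished or missing, and disregard the pineal. Require eye staining in every scored embryo. Because toxic exposure can slow development, compare with solvent controls of the same morphological stage.

Rear a parallel set to 48 hpf for brn3a, checking the tectum for successful staining. Report a concentration as having no observed habenular effect only when both markers are normal.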